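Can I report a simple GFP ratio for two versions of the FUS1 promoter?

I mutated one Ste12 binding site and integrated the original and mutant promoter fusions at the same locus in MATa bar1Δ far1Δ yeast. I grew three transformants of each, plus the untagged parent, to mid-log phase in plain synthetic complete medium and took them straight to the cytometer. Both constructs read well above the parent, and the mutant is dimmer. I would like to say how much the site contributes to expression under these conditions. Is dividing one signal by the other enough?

Subtract the parent's autofluorescence from both signals, and then take the ratio as you planned. Background matters most here, because basal signals are modest and leaving it in pulls the ratio toward one.

A ratio like this becomes misleading when one sample has had its mating pathway stimulated. Pheromone makes cells shmoo and, in sensitized strains, can raise reporter protein per cell about three- to fourfold whichever promoter drives it. That rise follows dose, needs Ste12, and persists in far1Δ cells. Such experiments call for dividing fluorescence by side scatter and comparing with constitutive promoters before saying anything about transcription.

Your cells went from plain medium directly to the instrument. Neither culture received pheromone, and whatever basal signaling the host has is common to both. There is no treatment-driven gain to remove, so the ordinary analysis applies:

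1. Apply the same debris and single-cell gates to every sample, using data acquired at the same detector settings.
2. Take the median GFP signal of each culture on a linear scale.
3. Subtract the median of the untagged parent from each value.
4. Average the three transformants for each construct, and calculate relative expression as (mutant − parent)/(original − parent).
5. Give an uncertainty that includes the variation among transformants of both constructs. Each transformant counts as one replicate, however many cells you recorded.

One minus that ratio is the fraction of basal reporter expression lost when the site is mutated. Because the host, locus, reporter and medium all match, you can reasonably attribute a reproducible difference to your mutation. Describe it as the site's contribution to expression in unstimulated, growing cells, and show the individual transformants on the plot. You already have all the strains you need.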